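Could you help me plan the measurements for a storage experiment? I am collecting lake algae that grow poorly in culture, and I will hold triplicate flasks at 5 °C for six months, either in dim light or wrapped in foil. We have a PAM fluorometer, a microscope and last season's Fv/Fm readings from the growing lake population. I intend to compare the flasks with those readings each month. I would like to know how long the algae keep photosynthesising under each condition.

Build your schedule around rapid light curves, which test whether electrons flow under illumination. Comparing Fv/Fm with the lake readings could greatly overestimate how long activity lasts. The ratio reflects the potential efficiency of the photosystem II that still fluoresces, so stored algae can give a field-like 0.5 after transport has become undetectable.

On collection day, find a light range that saturates the fresh algae. Nine steps of 20 seconds make a reasonable starting design. Heavily pigmented cells may need about 3,500 µmol photons m⁻² s⁻¹ at the top, while yours may need much less. Measure a baseline, then sample weekly at first, because the two measures can part company within weeks.

At each visit, give samples a fixed dark period of five minutes or more and obtain Fv/Fm = (Fm − Fo)/Fm. Run the curve on the same sample, recording fluorescence F and its light-adapted maximum Fm′ at every irradiance E.

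Convert these readings to yield, Y = (Fm′ − F)/Fm′, and relative electron transport, rETR = 0.5 × Y × E. The factor 0.5 assumes an even division of light between the photosystems. Fit responding samples to rETR = E/(aE² + bE + c), and track rETRmax = 1/(b + 2√(ac)) against the baseline. If a sample does not respond, test a filtered blank and some active algae before entering "undetectable".

Use the microscope to tally cells with and without pigment, and look for collapsed cells and chytrids. Good colour cannot overrule a flat curve.

Your answer for each condition is the last date with measurable transport, and physiological comparisons should cover only dates when it was measurable. Little is known about the timing across species, so let your own curves establish it. Once transport disappears, move a subsample to favourable conditions and follow its curves for a week or longer to see whether it was dormant.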